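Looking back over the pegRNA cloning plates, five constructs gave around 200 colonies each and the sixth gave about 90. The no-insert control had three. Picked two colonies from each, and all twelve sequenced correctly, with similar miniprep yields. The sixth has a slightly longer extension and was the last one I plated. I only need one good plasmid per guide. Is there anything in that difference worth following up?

No, there's nothing here that needs following up. Ninety colonies against a background of three is a successful cloning, and both picks from that plate sequenced correctly and gave normal yields. You have two good plasmids for every guide and only need one.

A roughly twofold difference is ordinary for single transformations. Small differences in oligo annealing, the amount of competent cells or spreading could each account for it. The longer extension or being plated last might have contributed, but one plate can't tell you which, and the answer wouldn't change what you do next. Colony number also says nothing about how well a pegRNA will edit.

Provided the reads cover the spacer, scaffold and whole extension, pick one clone per construct, make a glycerol stock, and keep the second miniprep as a spare. Prepare all six the same way for transfection so that DNA quality doesn't muddy the comparison, and go ahead with the editing experiment.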